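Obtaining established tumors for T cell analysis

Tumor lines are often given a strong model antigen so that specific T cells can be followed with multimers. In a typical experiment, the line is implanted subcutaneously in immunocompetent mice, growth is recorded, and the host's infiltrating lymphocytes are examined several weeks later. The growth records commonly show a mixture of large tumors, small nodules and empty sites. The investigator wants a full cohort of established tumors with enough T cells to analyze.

The antigen that makes T cells traceable also makes the new graft a CD8 target. Larger inocula remain vulnerable to this response, whereas suspending it briefly can permit growth in all recipients.

Inject 2.5–5 million cells and, on the same day, administer one 200 µg intraperitoneal dose of depleting anti-CD8, such as clone 2.43. Using a noncompeting staining antibody, confirm depletion in blood within days and monitor recovery weekly. Analyze at approximately three weeks, once CD8 cells have returned. They are then typically abundant in the tumor and positive for exhaustion markers, probably because antigen outlasts the antibody. Assess function separately by peptide-stimulated interferon gamma.

Numerical recovery does not ensure normal treatment responses. Transient interference at implantation can prevent cures by radiation plus anti-CTLA4, although a three-week interval after depletion has not been examined. Immunotherapy experiments therefore require undepleted treated controls and CD103 staining of tumor-specific CD8 cells.

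The evidence base is narrow, so pilot each new line against an isotype control. Omit depletion when tumors establish reliably or when studying priming, spontaneous rejection or early time points.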